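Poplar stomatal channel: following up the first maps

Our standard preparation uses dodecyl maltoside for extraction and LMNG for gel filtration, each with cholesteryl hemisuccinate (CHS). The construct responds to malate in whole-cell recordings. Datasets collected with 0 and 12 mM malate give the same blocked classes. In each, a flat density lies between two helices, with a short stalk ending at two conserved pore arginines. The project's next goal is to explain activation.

A flat body with a stalk touching arginines suggests CHS with its succinate in the malate site. That could keep both samples lipid-plugged, whatever malate normally does.

1. Remake every buffer without CHS, including the extraction buffer, and change nothing else. This matters most, because micelles concentrate CHS and extra malate may not dislodge it.
2. Prepare grids at both malate concentrations, so that ligand effects can be separated from additive removal.
3. Classify each dataset equally around the pore and side openings, with symmetry off. Consensus maps can hide an unplugged minority.
4. Check chains of 16–18 carbons against tandem mass spectrometry of extracted lipids, because they are too long for LMNG. This confirms presence only.
5. Measure radii with and without lipids to locate the barrier. Bare chloride requires about 1.8 Å.
6. Patch contact mutants and simulate under voltage, since width alone does not prove conduction.
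7. Move to bilayers and voltage if omission changes nothing. The competition is inferred from one channel and may not apply to ours.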